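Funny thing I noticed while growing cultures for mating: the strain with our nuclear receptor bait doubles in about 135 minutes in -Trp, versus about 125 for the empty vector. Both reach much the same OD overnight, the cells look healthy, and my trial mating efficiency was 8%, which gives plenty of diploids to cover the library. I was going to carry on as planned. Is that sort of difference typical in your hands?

Yes, that's typical for a bait strain, and I'd carry on as planned. Ten minutes is only an 8% longer doubling time, which is within ordinary variation between transformants and could easily reflect the cost of making the fusion protein. A toxic bait usually gives obviously small colonies, sluggish overnight cultures or poor mating. Your mating efficiency is comfortably above the usual 2% minimum.

For the screen itself, the normal routine will do:

- Start from a fresh colony and grow in -Trp to an OD600 of about 0.8. Harvest by density, since the small lag adds up to an hour or so overnight.
- Mate for 20 to 24 hours at 30°C with very gentle shaking, around 30 to 50 rpm, and look for zygotes before plating.
- Plate dilutions on -Trp, -Leu and -Leu/-Trp to measure the actual coverage. Aim for at least a million diploids, and ideally three or more times the number of independent library clones.

If you plan to screen with ligand, make sure your autoactivation test used the same concentration, because agonists can switch on a nuclear receptor's own activation function in yeast.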